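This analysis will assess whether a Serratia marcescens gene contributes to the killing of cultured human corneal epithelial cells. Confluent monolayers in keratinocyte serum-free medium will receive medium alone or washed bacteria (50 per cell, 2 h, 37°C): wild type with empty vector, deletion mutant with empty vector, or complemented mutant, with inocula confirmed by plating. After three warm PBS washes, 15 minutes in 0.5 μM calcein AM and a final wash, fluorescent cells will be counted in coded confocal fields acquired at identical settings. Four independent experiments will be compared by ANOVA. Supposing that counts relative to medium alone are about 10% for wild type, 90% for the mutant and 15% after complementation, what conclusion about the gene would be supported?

Let's start with what earns a cell a count: it must stay attached, cleave calcein AM and retain the product behind an intact membrane. Could bacteria make living cells look dark by altering loading or efflux? To explain these numbers, they would have to push nearly nine in ten living cells below detection, and only when carrying this gene. We wash away most bacteria before loading and count cells instead of measuring brightness, so modest dimming would barely register. Leakage severe enough to erase the signal is itself the membrane damage we want to detect.

We might also wash away cells that have detached while still alive. That could affect the exact percentage killed, but losing most of a confluent monolayer in two hours is still severe cytotoxicity, and the mutant wells show that washing and bacterial exposure alone cost little.

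We therefore have about 90% loss with wild type, 10% after deletion and 85% after complementation, with inocula and vector carriage controlled. The restoration argues strongly against polarity or a secondary mutation. We can conclude that the gene contributes to killing and is required for most of the cytotoxicity under these conditions, although its product could be a toxin, an exporter or a regulator.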